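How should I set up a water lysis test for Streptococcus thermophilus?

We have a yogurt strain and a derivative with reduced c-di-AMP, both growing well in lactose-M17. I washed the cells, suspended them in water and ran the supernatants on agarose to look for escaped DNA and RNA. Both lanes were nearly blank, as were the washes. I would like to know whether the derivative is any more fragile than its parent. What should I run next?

Most people would lengthen the soak, but change the growth medium first. In low-c-di-AMP Lactococcus lactis, growth in glucose-M17, heart infusion or salted broth can hide fragility even after washing, whereas unsalted glucose-yeast extract exposes it. Keep M17 for starters. Dilute both strains 1:100 into unsalted yeast extract broth with a sugar they ferment, harvest near OD600 0.5, and repeat beside M17-grown cells. Add 0.05-0.2 M NaCl only to separate rescue cultures. This may not transfer to your species, so treat that run as a pilot.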